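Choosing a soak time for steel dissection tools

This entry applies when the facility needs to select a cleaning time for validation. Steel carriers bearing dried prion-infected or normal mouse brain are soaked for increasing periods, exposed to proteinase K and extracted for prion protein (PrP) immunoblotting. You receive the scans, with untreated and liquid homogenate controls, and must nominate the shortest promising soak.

Reject soaks that leave resistant PrP, even at its undigested position.

1. Verify that digestion erases a clear signal from normal carriers, because this excludes protection by steel alone.
2. Confirm that normal homogenate clears and infected homogenate shifts, which shows the enzyme worked.
3. Count weakened, unshifted bands on infected carriers too, since requiring the 6–8 kDa drop could select too short a soak. Evidence for this pattern is slim, so check your unsoaked carriers.
4. Send the shortest soak giving blank lanes for bioassay, because blots cannot establish safety.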